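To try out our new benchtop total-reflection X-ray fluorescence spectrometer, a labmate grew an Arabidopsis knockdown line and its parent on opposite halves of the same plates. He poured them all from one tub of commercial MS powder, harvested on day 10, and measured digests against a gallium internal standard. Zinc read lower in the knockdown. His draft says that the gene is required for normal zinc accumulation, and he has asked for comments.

Repeat the comparison on MS made from individual salts, adding 0, 50 and 100 µM citrate at matched pH. Commercial MS can contain citrate, 50 µM in one product, although the standard formula has none. It can reduce seedling iron and create genotype differences in zinc. Shared plates cannot cancel this, because the lines may respond differently. Compare knockdown-to-parent ratios across the media, test the genotype-by-citrate interaction, and call any citrate-dependent gap conditional. The evidence is narrow, so grow seedlings on the original powder alongside to see whether citrate explains this case.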